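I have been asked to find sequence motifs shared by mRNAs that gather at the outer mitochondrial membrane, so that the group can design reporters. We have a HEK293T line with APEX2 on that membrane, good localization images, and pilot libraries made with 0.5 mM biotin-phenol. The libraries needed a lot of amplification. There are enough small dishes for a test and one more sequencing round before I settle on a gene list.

How much RNA these pulldowns recover depends on probe concentration, and 0.5 mM, a protein-labeling habit, leaves much uncollected. A motif search cannot restore transcripts missing from thin libraries. Nor can I just use tenfold more biotin-phenol, since stray RNAs would dilute any motif. I want 5 mM biotin-aniline, which raises recovery without evident spreading of the label.

So I will load it for 30 minutes at 37°C, give 1 mM peroxide for 10 seconds, and quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Immediate extraction, DNase and streptavidin capture follow.

I don't know the gain at this membrane. My test will therefore compare 0.5 and 5 mM biotin-aniline by RT-qPCR. The high dose stays if a known resident's recovery climbs and its ratio to XIST recovery holds.

Because this surface faces the cytosol, I also need an identically labeled cytosolic APEX2 line. I will set the enrichment cutoff by ROC analysis of known positives and negatives, then confirm new hits by single-molecule FISH before searching for motifs.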